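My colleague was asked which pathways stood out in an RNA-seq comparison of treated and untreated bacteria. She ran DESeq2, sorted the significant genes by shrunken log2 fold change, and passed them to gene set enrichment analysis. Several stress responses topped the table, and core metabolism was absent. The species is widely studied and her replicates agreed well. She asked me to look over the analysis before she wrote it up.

Her ranking needs another step. Stress genes swing widely under many conditions, whereas many metabolic genes hardly move, so a modest but exceptional shift gets overlooked. Shrinkage handles replicate noise and leaves this difference in transcriptional plasticity (TP) unmodeled.

I advised her to collect several hundred varied transcriptomes of her species, filter them, and compute TMM-normalized log2(RPKM + 1). A LOESS curve of per-gene standard deviation against mean (span 0.7, degree 1) gives TP as each residual plus the average fitted standard deviation.

If her absolute fold changes rise with TP, she should regress that trend out. This means fitting log10|LFC| on log10(TP) for genes with adjusted P < 0.05, with induced and repressed genes handled separately (span 0.5, degree 1). Enrichment is then rerun on sign(LFC) × (10^e + 10^m), where e is the residual and m is the direction's mean fitted value.

Any stress pathway that drops out may still be responding, just within its usual range. Because nobody has shown that this beats Wald ranking, her report should include both.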